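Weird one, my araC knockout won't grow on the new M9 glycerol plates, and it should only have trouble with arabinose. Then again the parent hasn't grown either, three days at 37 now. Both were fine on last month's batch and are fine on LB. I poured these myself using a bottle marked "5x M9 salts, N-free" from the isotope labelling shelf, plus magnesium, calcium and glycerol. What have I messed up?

You've left out the nitrogen. Those N-free salts omit ammonium chloride so people can add their own labelled version, and nothing else in your recipe supplies any, so neither strain can grow.

- Repour with ordinary M9 salts, or add sterile ammonium chloride to 1 g/L final. Keep the usual 2 mM magnesium sulfate, 0.1 mM calcium chloride and 0.2 to 0.4% glycerol. Use unlabelled ammonium chloride, as the nitrogen-15 stock is expensive.
- To rescue spare plates, spread 250 µL of sterile 10% ammonium chloride on each 25 mL plate and let it diffuse overnight.

Restreak both strains from fresh colonies and allow two days at 37 °C. If the parent still fails, check whether last month's recipe included thiamine or another supplement your background needs.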